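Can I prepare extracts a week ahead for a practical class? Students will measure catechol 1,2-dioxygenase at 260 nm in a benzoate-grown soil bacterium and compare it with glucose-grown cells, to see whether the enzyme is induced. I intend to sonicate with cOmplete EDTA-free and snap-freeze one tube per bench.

Adding inhibitors and freezing is standard, but it could erase the difference your students are looking for. With a yeast counterpart, His-tagged Acdo1p from Blastobotrys raffinosifermentans, that cocktail can remove nearly all activity, liquid nitrogen destroys it, and lysate refrigerated for a day keeps only about half. Your bacterial enzyme may be tougher, but advance preparation would need checking against fresh, untreated extract, even with a cryoprotectant. For this class, lyse fresh cells cold near pH 7.5 just beforehand, omit the tablet and EDTA, and have the students assay immediately.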